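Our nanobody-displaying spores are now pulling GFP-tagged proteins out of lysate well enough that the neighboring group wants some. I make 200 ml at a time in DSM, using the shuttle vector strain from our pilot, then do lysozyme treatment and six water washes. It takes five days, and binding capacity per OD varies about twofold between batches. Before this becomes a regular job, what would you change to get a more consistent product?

I'd first move the fusion into the chromosome, at amyE for example, because plasmid strains can leave some spores with little or no fusion even when nearly all keep the resistance marker. To see whether that contributes to your spread, stain good and poor batches with purified GFP and count the fraction labeled. Compare capacity with your current strain, since a single copy may label more spores but display less on each.

Next, start each batch from a frozen seed stock and fix the DSM lot, aeration and harvest time. Try 200 ml in a 2 liter baffled flask for 48 hours at 37 °C. Standardize the lysozyme step, aim for over 95% free phase-bright spores, and add PMSF at harvest to limit nanobody clipping.

Then make a liter or more at once, pool it, and supply aliquots by binding capacity, measured by depletion of purified GFP against a retained reference and nondisplaying spores. Pooling helps immediately, even with your present strain. Store at 4 °C and recheck monthly.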